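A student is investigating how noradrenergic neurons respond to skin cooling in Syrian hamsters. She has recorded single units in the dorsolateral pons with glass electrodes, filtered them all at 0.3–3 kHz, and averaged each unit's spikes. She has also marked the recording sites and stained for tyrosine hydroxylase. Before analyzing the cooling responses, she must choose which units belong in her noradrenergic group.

Most people would first select broad spikes with a notch.

**1. Why does that choice fall short?**

Ordinary spikes can stretch enough to pass a width threshold, while putative noradrenergic spikes are often unnotched. She would admit the wrong cells and miss many of the right ones.

**2. What should she calculate instead?**

With the main peak upward, she should divide onset-to-trough time, D3, by the time from onset to the post-peak zero crossing, D2. Values above about 1.7 mark candidates. Imagine two troughs that both occur at 0.9 ms. A D2 of 0.6 ms gives 1.5, indicating a slow ordinary spike. A D2 of 0.4 ms gives 2.25, revealing a disproportionately delayed trough.

**3. How far can she trust the result?**

The threshold comes from rats and has not been independently validated. She should recalibrate it to a gap in her hamster ratios before viewing the cooling responses, and avoid splitting a continuous distribution. Candidates must also lie among tyrosine hydroxylase-positive neurons, and they remain putative unless the recorded cells themselves are labeled and stained.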